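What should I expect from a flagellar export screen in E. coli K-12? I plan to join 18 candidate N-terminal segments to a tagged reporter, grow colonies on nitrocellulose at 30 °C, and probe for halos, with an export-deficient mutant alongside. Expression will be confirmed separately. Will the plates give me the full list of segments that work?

You would be drawing up a complete list from an assay whose miss rate you don't know. Wherever detection is incomplete, things that went unseen get filed with things that aren't there. Here, any exported fusion that fails to form a halo would shorten your list.

That happens, without a known explanation, in colony blots of the related Shigella type III system. For flagellar export it is only a suspicion, but treat your count as a minimum until you have checked.

Grow every halo-negative construct to exponential phase in liquid, in both strains. Blot cells and concentrated medium, starting at about 25-fold, and probe a cytosolic protein to exclude lysis. Correct for concentration and compare the proportion exported with known positive and negative fusions, since a very abundant protein can leave a meaningless trace outside. A segment that the plates missed should send a clear share into the medium, and only when the export apparatus is intact.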